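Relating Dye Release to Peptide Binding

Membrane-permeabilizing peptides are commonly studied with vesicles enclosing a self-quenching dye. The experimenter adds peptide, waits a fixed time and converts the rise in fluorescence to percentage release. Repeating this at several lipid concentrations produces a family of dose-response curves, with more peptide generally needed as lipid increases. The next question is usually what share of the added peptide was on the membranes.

A quick estimate from these curves can put most of the peptide on the membrane when most is still in solution. Fitting doses of equal activity against lipid concentration gives an apparent partition coefficient, which may be several times the fluorescence value despite excellent linearity. One possible explanation is that leakage depends on irreversible events after binding. The evidence is narrow, so test for the discrepancy and never apply a standard correction.

For a peptide whose tryptophan emission shifts on binding, reproduce the incubations without dye, using the concentrations before any dilution. Match buffer, temperature and duration. Record stirred emission spectra with 280 nm excitation and subtract vesicle blanks.

Fit a peptide-only standard of concentration C with a log-normal band of amplitude A₀. Holding its position and width constant, fit its amplitude A in each sample alongside an adjustable second band. Then free peptide is F = CA/A₀, and the bound share of total peptide P is 1 − F/P.

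Confirm that the second band is blue-shifted and the share lies between zero and one. Repeat across peptide and lipid concentrations, since the coefficient can vary non-monotonically with both.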